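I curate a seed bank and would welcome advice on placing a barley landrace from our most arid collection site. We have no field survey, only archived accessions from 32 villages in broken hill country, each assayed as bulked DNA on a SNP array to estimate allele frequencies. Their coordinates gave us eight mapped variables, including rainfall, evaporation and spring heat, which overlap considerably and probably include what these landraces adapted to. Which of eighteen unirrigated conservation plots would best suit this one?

The standard analysis puts every variable into a single latent factor mixed model, but with 32 origins it will split effects unreliably among overlapping climate measures. The resulting genomic offsets may be less useful than raw climatic distance. Using arrays and archived seed changes nothing here, because extra markers supply no extra environments.

I would give each variable its own model. Shared signal gets counted again in each, yet this can be the cheaper error when your maps include the real drivers.

1. Scale the village variables to zero mean and unit variance, and transform the plots with those same constants.
2. Retain all L markers passing quality and frequency checks, and set the number of factors from their principal components.
3. Run eight separate models with LEA's `lfmm2`, requesting `effect.sizes=TRUE`.
4. Join the coefficients into an L-by-8 matrix B.
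5. Calculate the full product dᵀBᵀBd/L for each plot's difference d from the home village, and shortlist the lowest.

The gain has yet to be established on real material. See whether squared Euclidean distance and leave-one-village-out refits support your shortlist before committing scarce seed.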